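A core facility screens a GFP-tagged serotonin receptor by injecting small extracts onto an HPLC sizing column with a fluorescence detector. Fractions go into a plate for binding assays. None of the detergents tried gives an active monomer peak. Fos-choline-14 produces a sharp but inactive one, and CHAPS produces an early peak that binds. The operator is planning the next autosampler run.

**1. Most people would next try plenty of CHAPS with a dash of Fos-choline-14. What is wrong with that?**

A blend dominated by CHAPS tends to leave the receptor in oligomers, so the fluorescence would probably still elute early. Protection takes only around 0.1% CHAPS. That is a fifth of its critical micelle concentration, but the partner detergent makes the micelles.

**2. What belongs in the vials and the mobile phase?**

Start with extracts made in 0.25% Fos-choline-14 and 0.1% CHAPS, and a mobile phase containing 0.1% of both. Supplement each with 1 µM ligand and cholesteryl hemisuccinate at 10% of the detergent weight. Fos-choline-14 should match or exceed CHAPS by weight on the column too. For further runs, fix Fos-choline-14 and step CHAPS downward.

**3. How is the winning condition chosen?**

Pick the smallest CHAPS dose at which the monomer fractions bind ligand. GFP can glow on an inactive receptor, so peak height is insufficient. The amounts are borrowed from one melatonin receptor, and this assay shows whether they transfer.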